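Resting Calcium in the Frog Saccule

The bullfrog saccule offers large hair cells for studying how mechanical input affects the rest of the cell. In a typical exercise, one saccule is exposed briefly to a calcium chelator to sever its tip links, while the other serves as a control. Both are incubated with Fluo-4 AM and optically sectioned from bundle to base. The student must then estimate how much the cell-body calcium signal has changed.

The estimate should come from the basal half of the soma. Higher up, organelles appear to retain indicator, producing bright spots that outlast transduction and conceal the decline. A short incubation at room temperature only partly prevents this.

On a lengthwise view, outline the cytoplasm from mid-soma to just short of the base, staying beneath any spots. Express its mean intensity relative to identically drawn control regions. Severing tip links approximately halves this value in chick hair cells. For frog, establish both the boundary and the response from lengthwise intensity profiles of each group.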